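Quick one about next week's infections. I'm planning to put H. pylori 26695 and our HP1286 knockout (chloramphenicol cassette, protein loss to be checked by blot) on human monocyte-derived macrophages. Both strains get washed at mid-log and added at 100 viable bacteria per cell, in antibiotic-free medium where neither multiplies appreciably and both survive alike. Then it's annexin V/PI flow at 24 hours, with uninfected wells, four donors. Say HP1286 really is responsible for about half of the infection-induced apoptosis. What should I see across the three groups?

The first thing I'd ask is whether the knockout could simply deliver a smaller dose. If it grew poorly, the macrophages might meet fewer bacteria and less secreted material, mimicking a specific loss of activity. But exposure would probably have to fall substantially, perhaps twofold or more, to halve the response. Here both strains are washed at mid-log, matched by viable count, and neither multiply appreciably nor differ in survival. Washing also removes material accumulated in the starter cultures, so I see little room for that explanation.

I also wonder whether the cassette could disturb a neighbouring gene, which the blot wouldn't reveal. That gene would itself need to contribute appreciably to apoptosis while leaving bacterial survival unchanged. Nothing here suggests that, so complementation would strengthen the eventual attribution without altering my prediction.

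Then there's the readout. By 24 hours, some apoptotic macrophages will have detached or become PI-positive, and losing many of them would compress the differences. I'd pool floating and gently lifted cells, and report total annexin-positive cells alongside the early and late fractions. With that handling, a twofold difference in induced apoptosis should remain visible, provided wild type rises well above background.

So I'd expect uninfected wells to be lowest, wild-type 26695 highest, and the knockout about midway between them. As a rough illustration, if uninfected cells are 10% annexin-positive and wild type gives 40%, the knockout should give about 25%. It is the increase over background that halves, and the knockout stays above baseline because the other bacterial triggers remain. Absolute percentages will vary among your four donors, but within each, knockout minus uninfected should be roughly half of wild type minus uninfected.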